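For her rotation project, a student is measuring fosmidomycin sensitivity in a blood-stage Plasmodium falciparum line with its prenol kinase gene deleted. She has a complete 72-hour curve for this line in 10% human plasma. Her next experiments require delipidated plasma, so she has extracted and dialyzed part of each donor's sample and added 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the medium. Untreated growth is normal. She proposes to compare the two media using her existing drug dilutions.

**Question 1. When does this change of medium call for a different dilution range?**

It does when the parasites can use prenols from their surroundings. Fosmidomycin inhibits isoprenoid synthesis, but ordinary parasites can phosphorylate external prenols and continue some protein prenylation. Plasma at just 10% supplies enough, probably as geranylgeraniol, to weaken the drug's effect. For such parasites, one would center the delipidated series on about a third of the whole-plasma IC50, treating that as a provisional figure to check in paired assays. Some protection would remain in delipidated plasma, as it does in lipid-rich albumin medium.

**Question 2. Should this student move her range?**

No, her plan is sound. Her line lacks the kinase that makes external prenols usable, so it gains no protection from them in either medium. Removing them should make little difference. Although such a line is much more sensitive than its parent, her existing curve was measured in the deletion line itself and already accounts for that. She should keep the series centered on her measured IC50.

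**Question 3. How should she run and interpret the comparison?**

She should proceed as for any routine change of medium.

1. She seeds each donor's whole and delipidated media from one synchronized culture, with matching red cells, hematocrit and parasitemia.
2. She applies her existing dilutions to both, including drug-free and uninfected controls for each medium.
3. She reads the plates together at 72 hours, subtracts background and normalizes to the matching drug-free wells.
4. She fits each curve and confirms that both plateaus are present.
5. She divides the whole-plasma IC50 by the delipidated IC50 for each donor, then reports the geometric mean and its confidence interval.

She should expect a ratio near one and can accept it at face value. A substantial shift would call for ordinary troubleshooting, beginning with leftover extraction solvent.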